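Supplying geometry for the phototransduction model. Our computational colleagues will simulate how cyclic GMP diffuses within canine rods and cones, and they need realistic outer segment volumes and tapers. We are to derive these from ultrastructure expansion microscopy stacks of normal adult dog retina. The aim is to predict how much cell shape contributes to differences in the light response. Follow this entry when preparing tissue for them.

1. Fix eyecups in 4% paraformaldehyde for 3 hours, then 2% for 24 hours, to preserve shape better. A mouse-style 15-minute fixation produces severe damage and uneven swelling in expanded dog outer segments, which the simulation would inherit.
2. Punch and peel only when fixation ends. The damage may originate in dissection or in gel processing, and this sequence allows for either.
3. Expand normally and divide lengths by the measured factor, still near four. Rescaling cannot undo uneven swelling, so send the modelers geometry from long-fixed eyecups only.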